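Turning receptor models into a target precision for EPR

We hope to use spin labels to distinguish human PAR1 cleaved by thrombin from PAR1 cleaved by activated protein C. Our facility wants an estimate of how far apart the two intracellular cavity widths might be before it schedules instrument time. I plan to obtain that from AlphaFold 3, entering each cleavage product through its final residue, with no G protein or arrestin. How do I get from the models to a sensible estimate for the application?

A quick estimate could describe cavities filled by the receptor's own tail while your application calls them empty. AlphaFold 3 frequently draws the disordered C-terminus of human PAR1 into the intracellular cavity when partners are absent. Without the tail, it predicts a wide cavity for the thrombin product and tends toward a narrow one for the activated protein C product. Displacement of the helices by the tail is likely rather than certain, so measure its effect on that contrast before quoting a number.

1. Run about 25 models of each product with the tail present. Show all residues, however low their confidence, and count the models in which the tail occupies the cavity. If there are none, keep your inputs and check again after the full run.

2. If there are some, repeat those seeds with sequences ending at residue 390, counted from the start of the full-length protein. Removing the tail in a viewer won't help, since all the other atoms stay where they were.

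3. Look at helix 8, the short helix following the seventh membrane span, to confirm that it still forms. Also try a slightly different endpoint and confirm that the results are similar.

4. Measure alpha-carbon separations for residues 200 and 314 and for residues 290 and 375. Within each product, compare the distributions from the two input lengths, including how often the cavity is narrow.

5. If either product shifts, adopt the same truncation for both. State the shift, and mention that shortening also removes any real contacts made by the tail in your sample. If the distributions match and keep matching in the full run, either length will do.

6. Build the final ensembles from 20 seeds with five models each, giving 100 per product. Model the spin labels onto those structures, since label separations differ from alpha-carbon separations.

Don't convert the fraction of narrow models into an expected EPR peak area, because model counts are not equilibrium populations. Give the facility the range of predicted distance differences from the inputs chosen above, and request time to test it as a hypothesis.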